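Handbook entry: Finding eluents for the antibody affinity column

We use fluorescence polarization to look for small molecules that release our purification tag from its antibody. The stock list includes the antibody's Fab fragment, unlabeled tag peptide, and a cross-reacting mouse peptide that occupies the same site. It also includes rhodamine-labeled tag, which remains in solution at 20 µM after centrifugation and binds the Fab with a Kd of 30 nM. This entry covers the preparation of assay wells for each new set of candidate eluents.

1. Use the labeled tag as tracer. Labeling another ligand helps when the intended peptide binds weakly or becomes insoluble with a dye. This conjugate is soluble and binds tightly, so the mouse peptide is unnecessary.
2. Recheck the Kd in the plate buffer, because solvent can shift it.
3. Set Fab to the Kd plus half the tracer concentration, or 35 nM for 10 nM tracer. Half binding gives a useful signal that remains easy to displace.
4. Include excess unlabeled tag, because it shows the polarization expected from complete release.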